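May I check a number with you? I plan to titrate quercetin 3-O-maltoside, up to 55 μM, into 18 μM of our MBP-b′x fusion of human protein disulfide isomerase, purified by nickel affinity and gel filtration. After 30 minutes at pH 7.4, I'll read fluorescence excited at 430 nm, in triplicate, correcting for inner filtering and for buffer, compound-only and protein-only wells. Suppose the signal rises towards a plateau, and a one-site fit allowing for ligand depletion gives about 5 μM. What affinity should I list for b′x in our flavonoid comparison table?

Suppose 5 μM went into the table and later proved wrong. Inner filtering and background would be unlikely culprits, since you correct for both. The depletion fit is also reasonable, as 18 μM protein is only a few times the fitted constant and 55 μM ligand gives nearly 90% occupancy. What none of your wells can tell you is which part of the fusion binds the compound.

That matters here because your ligand carries maltose and your tag is maltose-binding protein. MBP binds maltose with a dissociation constant of roughly 1 to a few μM, and it tolerates many substituents at the reducing end, which is where the quercetin sits. After nickel affinity and gel filtration, its pocket should be largely empty. You therefore have about 18 μM of a second site with a likely affinity close to your fitted value. It would have to bind far more weakly than maltose to be negligible, and I wouldn't count on that.

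If holding quercetin at the mouth of that pocket increases its fluorescence, MBP could produce the whole saturating curve. If the MBP complex is dark, it will still take up ligand and distort any b′x curve. Either way, the compound-only and protein-only wells would look normal, and the one-site fit could look convincing.

I wouldn't list a b′x affinity from this titration. The 5 μM is an apparent value for the fusion, probably including substantial binding to the tag, and it can't be compared with values for flavonoids lacking maltose. Repeat with cleaved b′x purified away from MBP, or with about 10 mM maltose in every well to block the tag. Titrate MBP alone alongside, with and without maltose. If saturable binding survives tag removal or blocking, list that constant, and otherwise report no detectable b′x binding over the range tested.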